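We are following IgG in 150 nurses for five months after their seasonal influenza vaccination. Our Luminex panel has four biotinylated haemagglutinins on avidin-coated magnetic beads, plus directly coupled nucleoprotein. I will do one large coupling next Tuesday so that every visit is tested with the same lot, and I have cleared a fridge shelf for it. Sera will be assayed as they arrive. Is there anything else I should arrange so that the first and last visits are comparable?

A bead's fluorescence reflects the condition of its antigen as well as the antibody in the serum. Weeks of refrigeration can move that signal up for one protein and down for another, especially with biotinylated antigens, so neither a shared lot nor a plate-wide adjustment guarantees comparability.

Such beads generally tolerate one thaw, so freeze yours on Tuesday. After blocking, suspend them in PBS (pH 7.4), 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide, without glycerol. Dispense each region at 60,000 beads per full plate, make spares, and transfer immediately to −80°C away from light.

Hold one set in the fridge until Wednesday. Titrate serum positive for all five antigens in triplicate on that set and a thawed one. You want matching curves, with the standard deviation between conditions generally below 10% of the mean. An antigen that misses this needs small, fresh couplings.

Thereafter, thaw and pool one set per run without refreezing. Aim to finish within six months. That figure reflects limited practical experience, so track every antigen on each plate with newly thawed control serum diluted into its linear range.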